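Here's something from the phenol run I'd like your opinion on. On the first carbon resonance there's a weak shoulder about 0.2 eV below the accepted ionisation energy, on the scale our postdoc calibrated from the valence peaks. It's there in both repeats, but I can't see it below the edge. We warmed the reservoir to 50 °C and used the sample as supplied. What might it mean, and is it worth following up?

My best bet is phenol's own band origin on a slightly shifted scale. It's worth an hour of checking, but I wouldn't read it as a new state yet. Nuclear motion in the core excited state can reduce the origin to a shoulder, and calibrating on a higher vibrational peak by mistake makes binding energies too low.

Ask your postdoc which spectrum and reference values were used. The adiabatic value is about 8.51 eV, while quoted vertical values run to about 8.7 eV, so a shoulder near 8.5 eV could simply be the origin, correctly placed. A calibration transferred from below the edge also depends on the photon energy step being accurate.

Without more beamtime, overlay each isolated valence band on its counterpart in a calibrated spectrum from below the edge, at matched resolution. Recalibrate on whichever changes shape least, giving its peak the binding energy it has below the edge. If the shoulder lands at 8.51 eV, you need no extra feature. Don't rely on fitting with the direct spectrum's vibrational spacings, since new modes can appear on resonance.

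If it really lies near 8.3 eV, I'd next suspect the tail of the photon bandwidth. When you sit slightly below a strong resonance, the high energy tail is preferentially absorbed, giving electrons with too low an apparent binding energy. Narrowing the exit slit and centring on the resonance should suppress that.

An impurity comes third. Cresols ionise at about the right energy, but they should also show below the edge, so check whether that spectrum has enough counts to reveal so weak a feature. Hot bands are unlikely, since a 0.2 eV vibration has under 0.1% population at 50 °C.

If no band is stable or the shoulder remains unexplained, report it as unassigned. Next time, bleed in argon with the phenol and reference every spectrum to its 15.76 eV line. Record a long spectrum below the edge, three across the resonance, and one at the original energy with the slit halved. If the shoulder stays below 8.5 eV, try fresh, high purity phenol after pumping off the first vapour. If it survives that too and follows phenol's resonance profile, it deserves a closer look with a theorist.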